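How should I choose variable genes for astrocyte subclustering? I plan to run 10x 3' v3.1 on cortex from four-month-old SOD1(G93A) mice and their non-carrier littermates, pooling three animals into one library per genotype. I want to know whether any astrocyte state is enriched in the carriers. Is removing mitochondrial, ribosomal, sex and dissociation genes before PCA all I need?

Remove Cmss1 and Cdk8 from the variable features too. Your lists miss them, yet both can run higher throughout one library and distort subclusters, which in your design would resemble a genotype effect. Excluding them is cheap and is your best bet, with no prior test needed. After feature selection and before PCA, run:

`VariableFeatures(astro) <- setdiff(VariableFeatures(astro), c(exclude, "Cmss1", "Cdk8"))`

Here `exclude` holds your existing lists. The shift could be technical or biological, so keep the counts, and attribute neither gene to genotype without replicate libraries.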